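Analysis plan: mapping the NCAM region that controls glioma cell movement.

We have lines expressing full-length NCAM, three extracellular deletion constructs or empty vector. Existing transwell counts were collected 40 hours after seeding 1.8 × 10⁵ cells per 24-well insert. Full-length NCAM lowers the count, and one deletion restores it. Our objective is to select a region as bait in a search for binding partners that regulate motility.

Bait selection will rest on new counts from sparse, short assays. At the existing density, adhesive cells can retain each other above the filter. A deletion could therefore restore crossing merely by weakening adhesion, and the full-length effect could even have the wrong sign.

**Collection.** All five lines will be seeded at 2 × 10⁴ and 2 × 10⁵ cells per insert. Provisional fixation times are 4, 8 and 16 hours, kept below the doubling time. Upper surfaces will be photographed before swabbing.

**Endpoint.** We will use the earliest countable time at which sparse cells remain predominantly single in every line. Low yields will be met first with whole-membrane counts and extra inserts.

**Comparison.** Construct-to-vector ratios will be calculated within each density and time, without pooling. A region will advance only if its deletion changes the full-length effect under sparse seeding.

**Interpretation.** We will shake single cells in nonadhesive dishes at about 80 rpm for 15 minutes and count clusters exceeding ten cells. Greater clustering would support, without proving, an adhesive explanation for effects confined to dense inserts.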